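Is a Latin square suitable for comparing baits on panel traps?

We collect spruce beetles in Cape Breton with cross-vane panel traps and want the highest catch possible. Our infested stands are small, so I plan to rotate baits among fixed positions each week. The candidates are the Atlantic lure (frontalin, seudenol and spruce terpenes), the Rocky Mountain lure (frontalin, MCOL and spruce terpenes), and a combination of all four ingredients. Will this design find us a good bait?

Every bait on your list contains frontalin. Rotation deals with position effects, but it cannot reveal whether an ingredient shared by all treatments belongs there. You could get a clear winner among three poor lures.

Candidates should come from what local beetles emit. For eastern spruce beetles, that points to MCOL, seudenol and spruce terpenes without frontalin. In New Brunswick, you could expect several times the Atlantic lure's catch, sometimes around tenfold. The evidence is geographically narrow, so check it in Cape Breton as follows.

1. Obtain pheromone production profiles for your population, or have volatiles from local beetles analyzed, and confirm that the blend is a reasonable match.
2. Add the frontalin-free blend as a fourth treatment. This matters more than any change to the layout.
3. Set out several 4 × 4 squares in mature infested spruce, with positions at least 15 m apart. Use the same terpene dispenser throughout, and move each trap with its bait so that residues do not mix treatments.
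4. Record each collection by species and sex. Separate out eastern larch beetles and count clerid predators. If a sample is lost, drop that week for the whole square.
5. Fit a Poisson mixed model, count ~ lure + week + (1 | square) + (1 | position), with week as a factor and unique position labels. Check overdispersion and use a negative binomial model if needed. Test lure by likelihood ratio, followed by Tukey-adjusted contrasts.
6. Divide the number of beetles you need by the best lure's seasonal catch per trap. If you need both sexes, calculate from females, which may be only a quarter of the catch.

Look especially at the new blend against your four-ingredient combination, since they differ only in frontalin. Beating the Atlantic lure alone would not show that frontalin repels beetles, because pairing MCOL with seudenol could explain the gain.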